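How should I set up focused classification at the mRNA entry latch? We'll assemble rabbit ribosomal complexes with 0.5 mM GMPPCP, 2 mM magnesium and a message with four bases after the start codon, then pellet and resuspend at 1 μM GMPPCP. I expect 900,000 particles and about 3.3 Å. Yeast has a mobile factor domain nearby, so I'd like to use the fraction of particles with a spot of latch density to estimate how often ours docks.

Best answer: People will ask whether you have enough particles to subdivide, but 900,000 is a generous start.

The weak point is that you are counting occupants of a site that your own construct has cleared. Cleared sites are open to whatever resembles their normal ligand, including ingredients that were plentiful only at an earlier step. Classification can sort occupied from empty without telling you what the occupant is.

Your message ends before the latch, leaving surfaces that could hold a free nucleotide, and assembly supplies a great deal of one. Any particles sorted by bound GMPPCP would inflate your docked fraction, perhaps creating a state that doesn't exist. Don't rely on the 1 μM figure. If, for illustration, 4% of the final volume were carried over, you would really have 21 μM. Support for retention at this site is slim and the affinity is unknown, but that also means you can't calculate it away.

Before classifying, treat compact latch density as probable leftover GMPPCP and test that assignment. In the consensus map, compare its volume with a well-resolved nucleotide. Density that joins a chain or shows secondary structure should be tried as protein or RNA. If it is detached and nucleotide-sized, fit GMPPCP first, even if the factor's own nucleotide pocket is full. Look for base stacking and for phosphates near basic side chains or magnesium. Refine it and the rival additives against one half-map, and judge them on the other. If GMPPCP holds up, report the density as consistent with it, give the 0.5 mM assembly concentration, and derive no docking frequency from those classes.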